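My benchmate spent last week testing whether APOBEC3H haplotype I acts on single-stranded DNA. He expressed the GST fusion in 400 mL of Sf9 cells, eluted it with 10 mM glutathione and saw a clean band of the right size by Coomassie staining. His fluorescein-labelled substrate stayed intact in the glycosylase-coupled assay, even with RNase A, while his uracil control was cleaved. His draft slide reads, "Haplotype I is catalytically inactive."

The slide goes beyond the evidence. Elution can leave this fusion with no detectable activity, RNase may not restore it, and his uracil control tests only the detection steps. He should capture fresh protein and assay the washed beads immediately, mixing 18 µL of 50% slurry with 2 µL of 1 µM substrate. After two hours in suspension at 37°C, he can process the supernatant as before, alongside E56A mutant and no-glycosylase controls. The loss is only qualitatively documented, so he should include matched eluate from that batch. Product from beads alone would implicate elution.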